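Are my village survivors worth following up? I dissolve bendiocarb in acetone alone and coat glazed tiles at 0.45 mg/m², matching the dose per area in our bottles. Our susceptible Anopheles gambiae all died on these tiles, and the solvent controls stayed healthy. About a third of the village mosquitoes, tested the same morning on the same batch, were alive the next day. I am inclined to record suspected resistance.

Survivors appear when mosquitoes withstand an insecticide or when the surface delivers too little of it. Poor delivery is a particular concern with compounds needing the adjuvant MERO, which can be 10–200 times weaker on tiles than in bottles. Your bendiocarb is in acetone alone, so matching by area is appropriate, and the dead reference mosquitoes show that the coating worked. Record suspected resistance as you intended. Confirm it with a standard assay for the formal report, since tiles have no validated discriminating doses.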